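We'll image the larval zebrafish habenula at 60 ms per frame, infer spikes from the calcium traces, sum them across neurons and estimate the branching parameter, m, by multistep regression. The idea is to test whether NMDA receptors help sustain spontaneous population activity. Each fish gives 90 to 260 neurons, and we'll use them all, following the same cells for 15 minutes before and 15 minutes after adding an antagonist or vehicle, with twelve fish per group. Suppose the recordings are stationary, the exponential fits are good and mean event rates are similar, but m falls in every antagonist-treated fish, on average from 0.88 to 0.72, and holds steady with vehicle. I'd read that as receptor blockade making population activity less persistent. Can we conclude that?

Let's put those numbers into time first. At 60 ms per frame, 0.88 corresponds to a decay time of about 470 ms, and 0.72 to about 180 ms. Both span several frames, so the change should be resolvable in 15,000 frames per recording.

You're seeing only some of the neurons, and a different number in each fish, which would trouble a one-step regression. It's tempting to assume the multistep version is immune, but you're watching one fixed set of cells and lumping their spikes into frames, which isn't the same as missing spikes at random. I can't get from there to the actual error by argument alone. It's been found experimentally that m tends to come out too small under these conditions, with the trouble worst somewhere under a hundred neurons, though that boundary isn't well pinned down. You could see it by dropping cells from a large recording and refitting.

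So let's ask whether that could pass for a drug effect. It might if you compared sparsely sampled treated fish with richly sampled controls. But you compare each fish with itself, with identical cells and frame timing, so the sampling hasn't changed when m falls. The bias might alter how big a real drop looks, but it can't make one from unchanged activity. Vehicle covers bleaching, handling and elapsed time, the fits are good, and event rates are similar. And all twelve treated fish move the same way, whatever their cell count.

So yes, use all the neurons and conclude that blockade makes the recorded activity less persistent. Just don't present 0.88 and 0.72 as exact values for the whole habenula.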